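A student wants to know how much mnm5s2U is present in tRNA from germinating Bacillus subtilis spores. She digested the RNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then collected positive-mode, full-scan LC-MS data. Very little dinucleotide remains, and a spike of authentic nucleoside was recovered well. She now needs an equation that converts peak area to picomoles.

First extract m/z 458.1 ±0.2 across the entire run. Digestion leaves each mnm5s2U residue free (304.096), in a dinucleotide (610.121), or as an unidentified product 154 Da above the nucleoside, apparently generated during dinucleotide cleavage. Each area A equals amount times that form's response R, so conservation gives:

Total = A304/R304 + A458/R458 + A610/R610.

Shrinking the last term can enlarge the middle one, and spikes bypass cleavage altogether. Evidence is limited, so verify the peak by isotopes, base fragments and an enzyme-only blank. If it is substantial and uncalibrated, report free mnm5s2U as a lower bound.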